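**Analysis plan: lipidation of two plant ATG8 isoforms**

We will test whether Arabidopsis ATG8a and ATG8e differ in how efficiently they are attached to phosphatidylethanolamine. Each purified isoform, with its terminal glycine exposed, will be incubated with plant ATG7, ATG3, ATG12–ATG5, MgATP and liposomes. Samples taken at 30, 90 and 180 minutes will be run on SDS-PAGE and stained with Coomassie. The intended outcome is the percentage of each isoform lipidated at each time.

We will first check that the faster band represents lipidation. In some purified LC3B reactions, ATG7 and ATP yield a soluble species that co-migrates with the lipidated protein. Whether plant ATG8 behaves this way is not established.

For each isoform, we will run unfractionated complete, no-ATG3 and no-ATP reactions at 180 minutes on our usual gel. Omitting ATP alone would miss such a species, because both products would disappear.

If the no-ATG3 lane has no appreciable extra band at the lipidated position relative to the no-ATP lane, we will use 100 × fast band / total ATG8 in whole reactions.

Otherwise, we will try pelleting first. Reactions and controls will be ultracentrifuged before detergent is added, and the supernatants removed completely. Equal proportions of both fractions will be run. We will calculate 100 × fast pellet band / all ATG8 in both fractions and subtract the corresponding no-ATG3 percentage. If either isoform needs this treatment, both will receive it, and we will compare their corrected time courses.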